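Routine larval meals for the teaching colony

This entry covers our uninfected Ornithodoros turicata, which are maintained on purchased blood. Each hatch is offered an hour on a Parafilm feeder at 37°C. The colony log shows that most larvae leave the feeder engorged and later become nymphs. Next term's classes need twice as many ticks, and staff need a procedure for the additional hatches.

Continue with membrane feeding, and add feeders for the extra hatches. Overnight immersion in blood is meant for larvae that need a meal but do not readily take it through a membrane, as in Ornithodoros tholozani. Our log shows that these larvae already engorge and moult, so that difficulty is absent.

1. Keep the usual larval age and number per feeder, because those conditions already work for this colony.
2. Warm fresh blood to 37°C and inspect the film before adding ticks. Warmth encourages feeding, and inspection catches leaks.
3. Allow the normal hour, letting any attached larvae finish, since pulling them off can damage their mouthparts.
4. Transfer engorged larvae to labelled, ventilated tubes in the incubator, so that they can moult undisturbed.
5. Set flat larvae aside for another session, so that a missed meal is not mistaken for a failed moult.
6. Record engorgement and deaths among all larvae offered blood, and moults among those engorged. This separates feeding faults from holding faults as the colony grows.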